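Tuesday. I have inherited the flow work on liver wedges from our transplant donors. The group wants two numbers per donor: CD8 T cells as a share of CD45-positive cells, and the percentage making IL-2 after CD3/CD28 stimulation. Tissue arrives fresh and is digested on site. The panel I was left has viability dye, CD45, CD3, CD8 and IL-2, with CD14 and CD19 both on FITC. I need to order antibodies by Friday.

I need CD14 on another colour. Real liver CD8 cells can apparently borrow it from myeloid cells, and those cells are particularly good at making IL-2. Discarding FITC-positive events could shrink both numbers, costing some donors almost half their CD8 cells.

I will gate live, strictly single CD3-positive, CD8-positive lymphocytes first, then read their CD14-positive fraction, f, against a fluorescence-minus-one control. With IL-2-positive proportions p in that subset and q in the remainder, I will report fp + (1 − f)q. Since prevalence differs between labs, I will measure f fresh in every wedge.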